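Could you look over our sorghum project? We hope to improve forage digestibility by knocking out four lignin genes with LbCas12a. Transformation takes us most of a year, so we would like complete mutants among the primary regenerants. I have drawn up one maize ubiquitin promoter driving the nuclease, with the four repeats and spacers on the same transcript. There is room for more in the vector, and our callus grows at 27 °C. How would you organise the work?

Spend that spare room on two changes together. Move the guides to a second strong Pol II promoter, and build each as its own hammerhead-crRNA-HDV unit, linked in tandem by Golden Gate cloning.

In rice, that combination can make nearly every line biallelic at four targets. With a shared transcript like yours, expect half or fewer to be edited at all four, even counting single-allele hits. Adding individual ribozymes alone won't fix this. Nor will giving the compact array its own promoter and terminal ribozymes, which can be worse, although Cas12a is able to process it.

Your crop is different, your cultures are cooler than the 32 °C behind this advice, and findings from other groups are mixed. I would therefore transform your original alongside the new construct, keeping the spacers identical and aiming for at least 30 independent events apiece. Sequence every target, separating biallelic calls from monoallelic, chimeric and wild type. Choose by the fraction f biallelic throughout, then plan at least ln(0.05)/ln(1-f) events per future run for 95% odds of a complete mutant.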